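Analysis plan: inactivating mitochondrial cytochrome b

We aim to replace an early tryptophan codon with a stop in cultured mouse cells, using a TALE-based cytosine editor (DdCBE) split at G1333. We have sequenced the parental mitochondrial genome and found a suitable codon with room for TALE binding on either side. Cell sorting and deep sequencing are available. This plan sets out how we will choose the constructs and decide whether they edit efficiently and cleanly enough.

A hasty screen could reject a good site because the deaminase halves were on the wrong TALEs. Their orientation influences which strand is edited, so an arbitrary assignment is not a fair test.

1. We will locate the cytosine and check that it follows a thymine. Tryptophan becomes a stop through editing of the noncoding strand, which for cytochrome b is the heavy strand.

2. We will design two TALEs per side, giving spacers of 14–20 base pairs with the target near the centre and few other editable cytosines.

3. **We will put G1333-C on the TALE recognizing the strand opposite the target, here the light strand, and G1333-N on the heavy-strand TALE.** Each monomer will run from mitochondrial targeting signal to TALE, deaminase half and uracil glycosylase inhibitor.

4. Because this rule rests on limited evidence from mouse cells, we will also test the reciprocal, sequencing sorted cells after a week.

5. We will compare all four pairings in the better orientation by whole mitochondrial genome sequencing, penalizing off-target sites above 5% heteroplasmy. A good pair may edit about half the copies in one round, so we will allow about four rounds to approach homoplasmy.

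6. We will divide the mean cytosine-to-thymine frequency at non-target positions by that in untreated cells. A ratio of one means background. Strong expression can give several times that, especially with the most active pairs.

7. If the ratio is high, we will lower expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, T2A linkage of the monomers, or both. The combination can reach about background. Cloning both halves into one plasmid may require bacterial expression of the inhibitor DddIA.

8. We will then remeasure precision and on-target editing, since the latter may also fall.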